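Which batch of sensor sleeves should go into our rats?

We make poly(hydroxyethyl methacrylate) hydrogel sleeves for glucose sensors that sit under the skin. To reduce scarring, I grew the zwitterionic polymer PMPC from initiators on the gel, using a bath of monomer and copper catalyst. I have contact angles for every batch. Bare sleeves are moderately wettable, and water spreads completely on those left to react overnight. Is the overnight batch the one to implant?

Most people pick the best-wetting batch, but that can select the worst implant. Unrestricted brushes can grow micrometres thick, roughen the gel, and provoke much more fibrosis than no coating, even while wetting perfectly.

Compare coated and bare sleeves by optical profilometry with identical settings. If roughness has risen severalfold, remake them with free, sacrificial initiator in the bath. Chain length is roughly conversion × [monomer]/[free initiator], so 500 mM monomer with 50 mM 2-hydroxyethyl 2-bromoisobutyrate gives about ten repeat units at high conversion. Measure conversion from the loss of vinyl NMR signal against an internal standard.

Such a short brush will hardly move your contact angle, so confirm it by surface phosphorus. Wash thoroughly, check residual copper, and accept only sleeves that are no rougher than bare ones.

The evidence comes from the mouse peritoneum, and roughness is the likely cause rather than a proven one. For your material and site, compare capsule frequency, thickness, and collagen per area against bare sleeves.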